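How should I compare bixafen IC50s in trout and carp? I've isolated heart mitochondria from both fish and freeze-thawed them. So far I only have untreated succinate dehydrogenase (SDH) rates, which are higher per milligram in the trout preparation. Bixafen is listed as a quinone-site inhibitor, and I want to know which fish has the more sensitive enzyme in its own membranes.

Use succinate:cytochrome c reductase without added quinone. The decylubiquinone in standard SDH assays competes with bixafen, making it look weaker.

First dilute your trout preparation until the uninhibited activities match, because IC50 depends on the activity present. Titrate bixafen at constant DMSO with succinate, rotenone and cyanide, following cytochrome c reduction at 550 nm. Subtract a malonate blank.

Bixafen can also inhibit complex III, so repeat both curves with 20 mM glycerol-3-phosphate, which reaches that complex through endogenous quinone without SDH. Credit SDH alone only if this IC50 is much higher.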